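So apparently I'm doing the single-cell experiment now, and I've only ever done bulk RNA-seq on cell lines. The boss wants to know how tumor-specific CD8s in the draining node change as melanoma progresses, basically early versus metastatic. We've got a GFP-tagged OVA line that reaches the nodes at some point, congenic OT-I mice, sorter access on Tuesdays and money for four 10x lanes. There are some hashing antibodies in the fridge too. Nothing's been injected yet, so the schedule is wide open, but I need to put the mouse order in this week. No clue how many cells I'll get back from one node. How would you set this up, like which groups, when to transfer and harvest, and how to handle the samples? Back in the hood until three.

I'd stagger the tumor injections, transfer OT-I cells into everyone on one Thursday, and sort the following Tuesday. That compares five days of priming at each stage without confounding stage and batch.

1. Pilot first, checking nodes around days 7, 14 and 21 for GFP-positive, CD45-negative cells and OT-I yield. Expect anything from hundreds to tens of thousands of donors per node.

2. Order about 30 sex-matched B6 mice: nine for the pilot, six early, ten late because some won't metastasize, and four or five OVA plus poly(I:C) controls for good priming.

3. Transfer about 200,000 naive OT-I cells each, adjusting after the pilot. Make "early" about a week after injection, with nodes still clear at harvest, since fresh injection debris probably inflates priming. Even then, cells may divide but make little IFNγ, so early and late could look alike. This varies between models, so check IFNγ in the pilot.

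4. Keep each mouse's node separate and score it for tumor. Late but uninvolved nodes help separate metastasis from tumor age.

5. Hash each mouse, after checking that the antibodies are anti-mouse and match your 10x chemistry. Sort live, congenic CD8 cells into cold medium with serum.

6. Pool all groups across the lanes, loading about 20,000 cells per lane and minimizing spins. If yields are poor, combine mice under one hashtag, keeping at least three independent pools per group.

Analyze by pseudobulk per mouse or pool, which will feel familiar. If your boss means how the same cohort of cells deteriorates, transfer about 10,000 cells a week after each implantation instead, and expect lower late yields. Settle that before injecting.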